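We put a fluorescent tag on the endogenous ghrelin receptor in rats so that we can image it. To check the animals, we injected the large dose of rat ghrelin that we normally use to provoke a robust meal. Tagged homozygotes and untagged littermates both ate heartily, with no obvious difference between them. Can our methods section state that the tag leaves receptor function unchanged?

So far you can state only that the tagged receptor responds. If the tag made it ten times less sensitive, a large injection could still produce a full meal, while the rat's own ghrelin signal would be weakened.

What matters most is adding a dose near the lowest that reliably increases feeding in untagged littermates. Find it by stepping down three- to fivefold at a time, since amounts established for other receptors will not transfer. Keep using rat ghrelin, and run both genotypes on vehicle, the low dose and a dose about fivefold higher. The higher one is your positive control and distinguishes a receptor that needs more ligand from one that cannot respond.

Express intake relative to each rat's baseline and test whether the genotype difference depends on dose. If tagged rats lag at the low dose and catch up at the high one, they have lost sensitivity. Raise the low dose if untagged rats do not respond to it, and reduce it if both groups respond maximally throughout. Claim equivalence only when the groups agree closely below the plateau.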